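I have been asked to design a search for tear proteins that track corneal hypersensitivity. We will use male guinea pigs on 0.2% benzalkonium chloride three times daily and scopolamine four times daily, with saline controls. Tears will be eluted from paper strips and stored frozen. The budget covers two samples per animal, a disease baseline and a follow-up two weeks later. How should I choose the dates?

Two samples will have to describe a process lasting weeks. A pair of points is easy to read as less and more of one condition, but if the response changes character between them, I am really comparing two conditions. Holding the exposure constant does not prevent that.

Suppose I chose days 10 and 24. The first tears would come from swollen, possibly ulcerated corneas that scarcely feel touch, probably owing to acute injury. The second would come from tender corneas with most of that damage resolved. Any protein that leaks from a wound would fall as sensitivity rose, and I might report it as a marker of protection against pain.

Both samples therefore belong after the reversal. In these animals, the numbness of about day 10 is replaced by hypersensitivity by day 21 while induction carries on. The exact turning point is unknown, so I will not gamble on day 14.

I will sample on days 21 and 35, giving both agents throughout and arranging veterinary monitoring and humane endpoints in advance. To qualify for the first sample, an animal must have largely resolved edema and ulcers, persistent dry eye signs, and greater filament sensitivity than controls. Otherwise I will reassess its welfare and retest later.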